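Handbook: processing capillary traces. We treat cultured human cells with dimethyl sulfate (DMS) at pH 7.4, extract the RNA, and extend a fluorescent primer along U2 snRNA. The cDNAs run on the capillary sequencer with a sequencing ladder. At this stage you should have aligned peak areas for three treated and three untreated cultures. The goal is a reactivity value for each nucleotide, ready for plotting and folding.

The usual script zeroes every G and U peak because DMS mainly reports on A and C. That can erase evidence of pseudouridine, which sequences as U but appears to react more readily.

1. Plot G and U peaks that consistently exceed untreated levels in their own color, so they remain on record.
2. Mark G and U as missing only in the folding input, since they do not reliably report pairing.
3. Test reactive uridines with the carbodiimide CMCT before proposing structural causes. Incubate 30 micrograms of DMS-free total RNA with 0.17 M CMCT in urea-bicine-EDTA (pH 9, 37 °C, 10 minutes).
4. Precipitate, then incubate in 50 mM sodium carbonate, 2 mM EDTA (pH 10.4, 37 °C, four hours). Ordinary G and U lose their adducts, while pseudouridine keeps one.
5. Run extension products alongside a control without CMCT. A CMCT-dependent peak at a DMS-reactive U probably marks an accessible pseudouridine.

Evidence for this link is limited and varies between labs, so label each site tentative until you have checked it.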